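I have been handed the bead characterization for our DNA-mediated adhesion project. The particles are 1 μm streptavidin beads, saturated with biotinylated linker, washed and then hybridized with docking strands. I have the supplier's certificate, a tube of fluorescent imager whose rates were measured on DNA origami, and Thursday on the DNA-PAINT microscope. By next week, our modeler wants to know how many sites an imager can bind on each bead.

The certificate implies about 3 × 10⁵ oligos, but that describes capacity. Beads prepared like mine can offer imagers a thousandfold fewer sites, so I should plan for hundreds. That expectation rests on one bead product, so I need my own count.

TIRF would show me only the underside, so I will use HILO with an astigmatic lens. I want about one event per site, where n = k_on × c × t. At 10⁶ M⁻¹ s⁻¹, 500 pM for 30 minutes gives 0.9. I will take 100 ms frames and dilute if spots overlap.

Next I will find beads by autofluorescence, isolate their clouds with DBSCAN, and merge consecutive, colocated localizations into events. Some sites will go unvisited and others will be revisited, so I must simulate events for different site numbers using my imager's rates and invert that curve for each bead.

Half the movie should give the same count, and noncomplementary beads should be much quieter. The modeler gets the distribution, labeled as origami-equivalent accessible sites, and must use my assumed on-rate.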